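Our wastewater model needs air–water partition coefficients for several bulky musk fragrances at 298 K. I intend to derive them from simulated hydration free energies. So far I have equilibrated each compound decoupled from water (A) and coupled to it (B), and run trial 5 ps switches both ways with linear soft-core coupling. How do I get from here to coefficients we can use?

The air-to-water concentration ratio is exp(ΔG_hyd/RT), so an error near 6 kJ/mol changes it tenfold. Improve the switches first, because linear insertion ejects water from large solutes belatedly, wasting work and degrading the estimate.

Keep your soft cores and add enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

For each musk, find the mean μ and standard deviation σ of U_B − U_A at both ends. Use the switching potentials and check that singular overlaps do not dominate. Let E = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), trying α = −10 first. Negative s is essential, since it pulls lagging configurations toward the moving E and clears water earlier.

Run linear λ ramps both ways, with the offset's change included in the work. Tune α to reduce (⟨W_forward⟩ + ⟨W_backward⟩)/2, and confirm that it beats your trials, since the benefit is unverified across force fields. Extend switches whose forward and negated backward works scarcely overlap. Add μ_B to the A-to-B Bennett acceptance ratio result before exponentiating.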